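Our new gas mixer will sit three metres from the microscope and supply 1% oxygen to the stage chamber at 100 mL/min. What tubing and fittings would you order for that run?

I'd order 1/8 inch outside diameter stainless steel or clean copper tubing, with matching Swagelok compression fittings and an adapter for your mixer's outlet thread. Metal admits no oxygen, and the pressure drop at 100 mL/min is negligible. If you need to move the line often, 1/8 inch PEEK is a good alternative.

Make the last 20 to 30 cm from Viton or butyl so the stage can move. Avoid silicone, and long lengths of PTFE, because oxygen permeates them. Get spare ferrules and a tube cutter too.

If the sample can dry out, put a small glass bubbler beside the chamber and allow extra purging time. Check the joints with soap solution, then measure oxygen at the chamber, since its lid is the likeliest leak.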